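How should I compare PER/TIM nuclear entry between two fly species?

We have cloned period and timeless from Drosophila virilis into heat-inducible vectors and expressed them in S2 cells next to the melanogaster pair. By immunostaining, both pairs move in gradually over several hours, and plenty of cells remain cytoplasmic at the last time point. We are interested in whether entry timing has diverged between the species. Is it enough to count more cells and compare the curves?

The usual approach is to induce each pair and treat its lag as a property of the proteins, but that lag may partly belong to the host cells. Melanogaster TIM needs importin α1 to take PER into the nucleus, and some S2 stocks appear to supply too little. A shared bottleneck could flatten a species difference however many cells you count.

1. Start with the decisive check. Transfect the melanogaster pair with full-length importin α1 or with empty vector, and immunoblot your stock for the endogenous protein. Faster or more complete entry with importin indicates limited capacity. Avoid constructs lacking the importin-β-binding domain, which grip TIM well but import poorly.
2. If capacity is limiting, run each species' inducible pair with a fixed dose of constitutively expressed importin. Retain matched wells without it, as excess could obscure a small difference.
3. Validate the system using melanogaster proteins plus importin. Expect PER alone to be cytoplasmic, TIM alone to be uniform in up to half of cells, and neither partner to enter when TIM's nuclear localization signal is mutated.
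4. Wait about two days, heat-shock for 30 minutes at 37°C, and fix hourly from zero to four hours, then at six and eight.
5. Have someone blind to the samples classify at least 100 cells per condition, without pooling uniform and nuclear staining. Compare when entry starts and where it levels off, using one subline throughout.
6. If unaided entry proves efficient, supplementation may be needless. Knocking down importin α1 should then strand PER and TIM in the cytoplasm while sparing nuclear CLOCK.

The shortage explanation is largely inferred, and you should not assume virilis TIM uses melanogaster importin equally well. Your paired wells will help you judge both. Extra importin does not seem to alter period in melanogaster, so check pacemaker neurons in both species before saying their clocks differ.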